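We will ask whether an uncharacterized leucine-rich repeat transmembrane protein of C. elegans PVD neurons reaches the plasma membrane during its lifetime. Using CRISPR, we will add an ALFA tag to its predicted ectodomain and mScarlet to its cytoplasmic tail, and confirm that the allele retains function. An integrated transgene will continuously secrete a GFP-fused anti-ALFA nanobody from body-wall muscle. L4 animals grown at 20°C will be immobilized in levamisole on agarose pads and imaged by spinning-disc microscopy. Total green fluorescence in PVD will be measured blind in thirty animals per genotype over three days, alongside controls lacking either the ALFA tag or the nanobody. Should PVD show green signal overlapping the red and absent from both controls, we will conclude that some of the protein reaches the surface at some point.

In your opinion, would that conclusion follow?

The way this experiment could fool you is for nanobody and tag to meet inside PVD without the protein ever having been exposed. The simpler optical explanations are already covered. Animals lacking the nanobody reveal autofluorescence and any green emission from mScarlet, while animals lacking ALFA reveal nonspecific sticking, background uptake and glow from neighbouring muscle.

One hidden route is leaky expression of the nanobody in PVD, which would allow binding in the endoplasmic reticulum. That signal would depend on both tag and nanobody, so both controls could look clean. However, standard body-wall muscle promoters are well restricted, and substantial neuronal expression would tend to show as green cell bodies in the untagged animals. Nothing you describe points to such a leak.

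Another route is for PVD to swallow free nanobody, which then meets protein delivered directly from the Golgi to endosomes. Yet that uptake would also occur without the tag. It would have to be undetectable in those animals while supplying enough nanobody to give a clear signal in tagged ones. Selective retention makes this possible, but capture at the surface is a much more economical explanation.

I also considered that the nanobody binds very tightly and is present throughout development, so it could hold the protein at the surface or travel with it into endosomes. Total green fluorescence therefore cannot tell you how much protein normally sits on the membrane, or where. You claim neither. An internalized complex still records an earlier visit, and trapping requires the protein to have arrived first. Poor access or quenching of GFP in acidic compartments could hide a real visit, but would not create a positive result.

I think the conclusion would follow, and I am fairly confident that the remaining risk of purely intracellular binding is small. Continuous labelling suits the question of whether some of the protein reaches the surface at some point, so go ahead as planned with that wording.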